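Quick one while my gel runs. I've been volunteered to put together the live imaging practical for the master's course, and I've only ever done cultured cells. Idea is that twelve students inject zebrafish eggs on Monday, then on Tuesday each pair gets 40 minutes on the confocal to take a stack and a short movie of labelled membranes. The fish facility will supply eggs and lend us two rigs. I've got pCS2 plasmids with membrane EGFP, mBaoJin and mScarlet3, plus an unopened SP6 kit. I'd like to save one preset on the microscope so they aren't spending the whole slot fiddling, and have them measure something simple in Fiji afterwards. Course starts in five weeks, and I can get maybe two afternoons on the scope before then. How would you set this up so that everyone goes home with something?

I'd give everyone membrane EGFP mRNA and image tail skin at about 24 hours, where the cells are flat and easy to outline. EGFP is predictable and ample for short movies. Try mBaoJin if fading proves troublesome, or mScarlet3 for a second colour. If you do use mBaoJin, set the preset's power on embryos expressing it, since it bleaches slowly but can be dimmer in them than its purified-protein brightness suggests.

This week, linearise after the polyA signal (usually NotI, but check your map), transcribe, purify and freeze aliquots at −80 °C. Check that your kit includes cap analogue. Inject 1 nl containing 50 to 100 pg, with phenol red, into the yolk at the one-cell stage. With two rigs, stagger the crosses and pre-pull needles.

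Most importantly, have an experienced injector prepare a hundred spare embryos on Monday. Keep everything at 28.5 °C. On Tuesday, screen, dechorionate and mount three per pair on their sides in glass-bottomed dishes, using 0.8% low-melting agarose and 0.016% tricaine, before each slot starts.

Start the preset at 20x, 488 nm at low power, 1 Airy unit and 1024 pixels, with a 30 µm stack in 1 µm steps, then a small stack every 30 seconds for ten minutes. Students can trace twenty cells in Fiji for area and circularity.

Use your first afternoon to choose the dose and settings, and the second for a timed rehearsal with a novice. Save those images as the fallback dataset.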